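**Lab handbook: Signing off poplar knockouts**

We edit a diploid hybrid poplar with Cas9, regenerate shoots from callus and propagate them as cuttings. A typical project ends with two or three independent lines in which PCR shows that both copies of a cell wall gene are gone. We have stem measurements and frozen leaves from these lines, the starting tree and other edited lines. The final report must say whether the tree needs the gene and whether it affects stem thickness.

1. Sequence the parent, every knockout and control edits. All knockouts may have lost heterozygosity, possibly because only such cells survived, and locus PCR misses this.
2. Plot alternate/total reads genome-wide at the parent's heterozygous sites. Runs shifting from 0.5 to 0 or 1 reveal loss, even at normal depth.
3. Compare lines. Equally frequent loss in controls implicates the procedure, whereas loss confined to knockouts suggests selection.
4. If every knockout has long tracts, claim viability only in that altered background. The original tree may need the gene, and newly homozygous variants could explain the stems.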